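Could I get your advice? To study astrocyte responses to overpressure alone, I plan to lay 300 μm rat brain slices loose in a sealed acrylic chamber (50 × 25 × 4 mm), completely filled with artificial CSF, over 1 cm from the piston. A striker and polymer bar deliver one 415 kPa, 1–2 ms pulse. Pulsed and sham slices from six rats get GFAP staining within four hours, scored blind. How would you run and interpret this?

I'd run it essentially as planned, and read a consistent difference from sham as an early astrocyte response to the pressure pulse.

My first question is whether loose slices would also be stretched or sheared, since that would undermine "overpressure alone". Sound crosses 50 mm of fluid in roughly 35 microseconds, so a 1–2 ms pulse pressurises the chamber almost uniformly. At 415 kPa, water compresses by only about 0.02%, and tissue behaves much the same. In a stiff, sealed, full chamber, the fluid has almost nowhere to go, and slices of nearly the same density move with it. They are also clear of the piston, so I'd expect very little deformation.

In practice, I'd purge bubbles carefully, record the pressure near the slices, and use freshly oxygenated artificial CSF at a constant temperature. Keep the sealed period brief, then return the slices to oxygenated medium. Shams should get the same loading and time in the chamber, without the strike.

Slicing itself disturbs astrocytes, so pair pulsed and sham slices by rat, region and fixation time, stain them together, and image at a fixed depth below the cut surface. Analyse the six rats as your replicates. This early, brighter GFAP may reflect altered filaments or antibody access as well as new protein, so I'd report it as increased immunoreactivity. An unchanged signal would leave a later response open.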